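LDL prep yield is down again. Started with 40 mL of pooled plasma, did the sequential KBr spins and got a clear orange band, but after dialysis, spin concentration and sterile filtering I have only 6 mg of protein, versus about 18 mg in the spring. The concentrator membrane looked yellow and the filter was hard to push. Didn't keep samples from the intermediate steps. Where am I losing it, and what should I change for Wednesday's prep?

You're most likely losing it in the spin concentrator. LDL aggregates as it piles up against the membrane, and the sterile filter then removes the clumps, which explains both the yellow membrane and the hard push. The orange band suggests the spins worked, though it can't prove the starting yield was normal.

On Wednesday, collect the band in the smallest volume you can and skip concentration. Getting 18 mg in 4 to 6 mL is already plenty concentrated for most cell work. Dialyse cold and dark against three changes of 150 mM NaCl with 0.3 mM EDTA, pH 7.4, since oxidation also promotes aggregation. Never vortex or freeze it. Spin at 10,000 g for 10 minutes, then pass it gently through a prewetted, low-binding 0.22 µm filter and chase with a little buffer.

If you must concentrate, use 100 kDa regenerated cellulose at about 1,500 g, mixing gently every five minutes and stopping by roughly 3 to 5 mg/mL. Refloating the LDL at 1.063 g/mL before dialysis is a good alternative.

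Save 20 µL and record the volume at every step, then assay protein together by SDS-modified Lowry. Cloudiness after dialysis would point to earlier damage. If the band itself is low, check the plasma pool's LDL cholesterol and freezing history, and weigh your KBr solutions to confirm their densities.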